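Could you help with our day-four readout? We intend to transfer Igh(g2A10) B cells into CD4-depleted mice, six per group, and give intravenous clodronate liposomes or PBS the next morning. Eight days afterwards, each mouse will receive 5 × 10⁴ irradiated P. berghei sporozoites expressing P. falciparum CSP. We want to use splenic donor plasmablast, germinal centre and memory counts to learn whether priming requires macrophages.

Make total B cells part of the readout. This regimen can leave the entire splenic pool profoundly smaller, so all three counts could drop even though only plasmablasts fall further than the pool. Labs don't all get the same result, which is why you need your own measurement.

1. Bead-count lymphocytes and B cells in every spleen, and give these totals their own figure panel. Use empty liposomes as the control if you can.
2. If totals drop, compare 100 × donor subset count ÷ total B cell count, mouse by mouse. This step matters most to your conclusion.
3. In that event, also run 3–4 unimmunized recipients per treatment on the same schedule, with enough donor cells to count reliably. Matching donor frequencies among B cells support normalizing, which could otherwise conceal failed recruitment. If their absolute donor counts are unaffected, use absolute counts.
4. Plot each subset as a percentage of all donor cells. An even loss preserves those shares.

Call a subset selectively impaired by clodronate when it drops relative to the pool and loses share among donor cells.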